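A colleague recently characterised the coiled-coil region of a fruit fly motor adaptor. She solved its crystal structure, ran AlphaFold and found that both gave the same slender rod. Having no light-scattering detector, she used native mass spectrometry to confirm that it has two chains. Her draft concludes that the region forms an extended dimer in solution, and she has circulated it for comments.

That conclusion is premature. A short bundle of two hairpins has the same mass, and crystal and prediction can share a packing error. She should run size-exclusion-coupled small-angle X-ray scattering and obtain length from the distance distribution's upper limit. Fitting the intensity curve to ln[qI(q)] = constant − q²Rc²/2, with qRc under 1.3, gives the cross-sectional radius. Her rod predicts about 1.5 Å per residue and Rc of 8–9 Å, whereas hairpins predict half the length and 10–14 Å. Meanwhile, she can claim only that the prediction resembles the crystal dimer.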